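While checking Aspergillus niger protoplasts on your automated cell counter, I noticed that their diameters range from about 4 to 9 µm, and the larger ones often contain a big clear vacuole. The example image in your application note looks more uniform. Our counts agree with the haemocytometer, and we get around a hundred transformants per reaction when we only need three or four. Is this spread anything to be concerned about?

No, that spread is normal for A. niger protoplasts. They come from different parts of the mycelium, with young tips tending to give small, dense ones and older compartments giving larger, vacuolated ones. Vacuoles also tend to enlarge during digestion. An example image shows just one preparation, so yours doesn't need to match it.

Your counts agree with the haemocytometer, and you get about 25 times as many transformants as you need, so I'd keep both the protocol and the counter settings as they are. There is no need to remove the large protoplasts or narrow the size gate.

It is worth saving an image and size histogram from a good batch as your own reference. If a later batch yields poorly and looks swollen or is bursting, check the osmotic buffer first, then the culture age and digestion time. For now, the only change you might enjoy is plating less of each reaction, which makes well-separated colonies easier to pick.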